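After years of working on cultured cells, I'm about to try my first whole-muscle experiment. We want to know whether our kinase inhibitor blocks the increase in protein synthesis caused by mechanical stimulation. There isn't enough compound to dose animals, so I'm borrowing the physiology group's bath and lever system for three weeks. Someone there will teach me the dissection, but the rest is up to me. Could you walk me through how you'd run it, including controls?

I'd use mouse EDL in high-glucose DMEM (25 mM glucose), with passive stretch and puromycin labeling. The physiology group may use Krebs-Henseleit buffer, but even with added glucose and amino acids, it can let stretch activate mTOR signaling without detectably raising synthesis, leaving you nothing to inhibit. Spend week one practicing dissection and showing that stretch increases puromycin incorporation itself without drug, week two on the experiment, and week three on repeats.

Tie both tendons and mount in DMEM gassed with 95% oxygen and 5% CO2 at 37 °C, replacing it every 30 minutes. Use young mice, about 8 to 10 weeks old, because thin muscles oxygenate better. Find optimal length with twitches, rejecting damaged or weak muscles.

Preincubate for 30 to 60 minutes with inhibitor or vehicle, keeping DMSO at or below 0.1%. Stretch intermittently by 15% for 90 minutes, adding 1 µM puromycin for the last 30. Rinse, blot and snap freeze, then quantify whole-lane puromycin against total protein. Choose electrically stimulated lengthening contractions instead if active loading is your question, with their own pilot.

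Hold each contralateral muscle at optimal length with the same drug treatment. That gives four groups, and I'd start with six to eight mice per drug condition. Test the interaction between stretch and inhibitor, accounting for pairing, since the drug may lower basal synthesis.

Include a no-puromycin control, and blot p70S6K Thr389 to confirm mTOR signaling and your kinase's substrate to confirm inhibition. Pilot one, three and ten times your cell culture dose, as penetration is slower. Measure the bath volume first and allow for drug in every medium change, because that determines how far your compound goes.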